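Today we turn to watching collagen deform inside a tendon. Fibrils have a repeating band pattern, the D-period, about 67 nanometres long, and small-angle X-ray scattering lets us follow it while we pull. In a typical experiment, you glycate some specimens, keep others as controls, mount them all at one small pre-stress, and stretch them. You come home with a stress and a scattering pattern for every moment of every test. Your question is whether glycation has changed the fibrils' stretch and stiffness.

Your instinct will be to calculate strain, D minus D₀, over D₀, taking each specimen's mounted period as D₀. But the chemistry can move your zero. Methylglyoxal can shorten that period by one or two nanometres, and a native fibril only gains two or so on its way to yield. Two fibrils can finish at exactly the same period while one shows nearly double the strain. Dropping the denominator won't help, because the offset sits in the subtraction. Borrowing the control D₀ gives you negative strains in fibrils under tension.

So first, and above all, compare D₀ between groups. Hold the difference up against the controls' extension to yield. If it's negligible, carry on with strain.

Second, if it isn't, draw every specimen's stress against absolute D, in nanometres.

Third, compare D at one consistent endpoint, say tissue yield by a 0.2 percent strain offset. Look at the peaks there. Beyond yield they broaden, and treated ones may split into loaded and relaxing populations, which need two Gaussians.

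Fourth, do the bookkeeping, always as treated minus control. The difference in extension equals the difference in yield period minus the difference in starting period. Put confidence intervals on all three, with percentage strain beside them. Only the yield term can tell you that treated fibrils reach a longer period.

Fifth, get stiffness. If the matrix carries negligible load, divide tissue stress by the fibril area fraction, about 0.74 in rat tail. Smooth that curve against D and take its maximum slope, in megapascals per nanometre. Multiplying by D₀ gives a modulus, which lets a little baseline effect back in.

Sixth, put batch in your statistical model, because stresses can vary by a third between batches.

Strain still correctly describes extension from mounting, and matching periods don't prove matching molecular strains. Also, the evidence for these sizes is limited and comes from doses far above physiological ones, so measure the shift in your own tissue.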